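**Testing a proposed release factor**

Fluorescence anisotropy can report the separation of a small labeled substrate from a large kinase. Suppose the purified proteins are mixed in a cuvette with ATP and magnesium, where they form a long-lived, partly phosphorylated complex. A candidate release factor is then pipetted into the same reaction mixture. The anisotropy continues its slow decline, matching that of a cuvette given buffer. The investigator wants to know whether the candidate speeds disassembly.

The usual approach is to compare release in ATP with and without the candidate, and its weakness appears when the complex has first been washed. Nucleotide-free washes can remove the ADP left after phosphate transfer. ATP then enters without waiting, and a factor that promotes ADP departure seems useless. Such preparations should be incubated with ADP and Mg²⁺ before testing.

In this example, the complex is made and observed in one solution. It has never been separated from its nucleotides, and any ADP in the pocket must leave in the normal way while the candidate is present. No step has been bypassed, so preloading is unnecessary and the ordinary comparison is sound.

1. Prepare matched cuvettes from one mixture, keeping temperature, ATP, magnesium and incubation time identical.
2. Record the starting anisotropy, r(0). Measure free phosphorylated substrate separately to obtain r(free).
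3. Add the candidate to one cuvette and an equal volume of its storage buffer to another. Record until the curves level off.
4. Check that the candidate does not alter the signal of free substrate. Also check that total fluorescence stays constant, since a change in brightness requires a correction.
5. Calculate the fraction of complex remaining as F(t) = [r(t) − r(free)]/[r(0) − r(free)].
6. Fit F(t) = P + (1 − P)exp(−kt), in which k is the apparent release rate constant and P is the fraction that persists. Inspect the residuals to confirm that one exponential is adequate.
7. Repeat with independent preparations over a range of candidate concentrations, and compare both parameters with their uncertainties.

A release factor should raise k, lower P, or do both. If neither changes and the candidate protein is known to be functional, report that it does not detectably accelerate disassembly under these conditions. That conclusion applies to the purified system, since a cell may provide membranes or partners that the cuvette lacks.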